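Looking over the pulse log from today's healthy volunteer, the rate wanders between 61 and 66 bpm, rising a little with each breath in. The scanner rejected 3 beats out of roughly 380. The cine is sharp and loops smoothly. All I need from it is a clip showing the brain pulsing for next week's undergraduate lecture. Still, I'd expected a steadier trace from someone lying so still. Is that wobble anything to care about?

No, that wobble is normal. It's respiratory sinus arrhythmia, in which the heart speeds up slightly with each breath in, and it is often more obvious in healthy, relaxed people lying still. Three rejected beats out of 380 is under 1%, and a sharp, smoothly looping cine tells you the gating worked.

Go ahead and export the clip, set to repeat. If the pulsation is hard to see on a projector, crop to the brainstem and ventricles.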